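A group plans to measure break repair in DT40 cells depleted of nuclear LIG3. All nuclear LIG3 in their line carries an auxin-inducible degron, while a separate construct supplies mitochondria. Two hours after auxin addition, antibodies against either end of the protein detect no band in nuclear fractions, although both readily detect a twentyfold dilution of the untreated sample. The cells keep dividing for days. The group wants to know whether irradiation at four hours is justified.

Write the band signal as B = k(F + I) + C, where F is functional enzyme, I is inactive protein, C is cross-reaction, and k is the detection factor. Since I and C cannot be negative, F ≤ B/k. A blot therefore sets only a ceiling on function.

After conditional LIG3 gene deletion in DT40, that ceiling stays high while ligation collapses by days 2 to 3, and waiting for it to fall runs into apoptosis. Timing then requires whole-cell plasmid joining, calculated as products/(products + substrate). This mainly tracks LIG3, even though LIG1 and LIG4 support repair in cells. The mismatch is not reported consistently across labs and needs checking in each deletion line.

Here, however, the protein is degraded and the band is already gone. Provided the untreated band mostly represents functional LIG3, the dilution gives F/F₀ < 1/20, where F₀ is the untreated amount. No lingering signal needs explaining, so the usual reading holds.

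Irradiate at four hours, maintain auxin, and confirm depletion with an equally loaded blot. Describe the cells as depleted, since traces may remain.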